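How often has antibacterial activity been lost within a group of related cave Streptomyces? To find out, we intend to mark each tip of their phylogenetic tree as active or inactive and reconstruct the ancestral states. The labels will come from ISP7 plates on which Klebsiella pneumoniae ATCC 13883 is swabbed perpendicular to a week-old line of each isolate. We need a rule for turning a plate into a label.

Each point on a streak reports growth at one distance, x, from the producer. Call this T(x), and let C(x) be growth beside an inactive isolate on matching ISP7. Inhibition means T(x) falls below C(x).

The edge gap measures only a clear interval beginning at x = 0. But with some cave Streptomyces, this indicator grows nearby and is inhibited farther away. A zero gap therefore does not imply T = C throughout, and assuming so puts false losses on the tree.

Compare T with C at every distance, and label the tip active wherever an inhibited interval lies.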